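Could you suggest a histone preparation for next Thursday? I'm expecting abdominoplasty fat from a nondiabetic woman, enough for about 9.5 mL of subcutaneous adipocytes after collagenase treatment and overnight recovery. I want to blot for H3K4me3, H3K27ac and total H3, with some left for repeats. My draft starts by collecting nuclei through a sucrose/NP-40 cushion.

Your bands depend on the histone you recover, and adipocyte nuclei give variable yields. Acid applied to whole cells doubles or triples the protein, approximately two-thirds histone by staining, and captures practically all H3 and most H2B.

Dounce the drained cells in 0.33 M H₂SO₄, trying one cell volume initially. Spin at 250 × g for 10 minutes and skim the oil. Rotate pellet and liquid together for two hours cold, clear at 100,000 × g for an hour, and precipitate the supernatant overnight in 25% trichloroacetic acid. Skip the cushion on Thursday.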